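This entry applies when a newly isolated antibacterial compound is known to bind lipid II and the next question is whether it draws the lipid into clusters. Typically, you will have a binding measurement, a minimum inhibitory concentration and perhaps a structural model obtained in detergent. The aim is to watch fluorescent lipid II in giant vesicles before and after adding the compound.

1. Label the distal end of the undecaprenyl tail unless membrane data exclude pentapeptide involvement. The customary dye on the stem lysine can erase clustering by compounds that engage the stem. Neither a detergent model nor a mobile lysine side chain establishes that this site is safe.
2. Combine 0.1 mM omega-azido lipid II, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. Leave overnight in darkness at room temperature. This reaction spares the headgroup.
3. Purify on DEAE cellulose and assay phosphate so that you can dose accurately.
4. Image DOPC vesicles containing about 0.4 mol% probe at 488 nm. Include untreated vesicles to identify background patches.
5. Verify assembly by atomic force microscopy with and without 1 mol% native lipid II, because patches alone do not prove oligomerisation.
6. Before accepting a negative, try another label position and compare binding to labelled and native lipid. The preference for tail labelling rests on one ligand, and it could mislead for compounds that engage the tail.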